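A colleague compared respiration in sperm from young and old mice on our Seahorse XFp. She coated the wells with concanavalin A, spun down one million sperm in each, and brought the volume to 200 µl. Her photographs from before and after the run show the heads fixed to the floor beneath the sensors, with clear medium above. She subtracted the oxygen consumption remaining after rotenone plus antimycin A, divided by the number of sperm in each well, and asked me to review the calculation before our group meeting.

Her loading and calculation are appropriate. The point to check is whether the sperm she counted are the ones the instrument measured.

The XFp takes each reading in a temporary chamber of about 2 µl at the bottom of the well. When sperm swim evenly throughout 200 µl, only 1% are inside it. A million would then give little signal, and dividing by the whole well's count would understate the rate per sperm about 100-fold. Such an experiment needs roughly eight million sperm per well, with rates divided by the post-run concentration per µl multiplied by 2 µl.

Here, however, the sperm were bound to concanavalin A, and the photographs show that they stayed bound. Lowering the probe displaces medium but leaves these cells beneath the sensor. One million is a suitable load, and the attached population is the right denominator. Applying a volume correction would wrongly inflate her rates 100-fold.

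She should keep the calculation as it is and compare the age groups, treating each mouse as a biological replicate.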